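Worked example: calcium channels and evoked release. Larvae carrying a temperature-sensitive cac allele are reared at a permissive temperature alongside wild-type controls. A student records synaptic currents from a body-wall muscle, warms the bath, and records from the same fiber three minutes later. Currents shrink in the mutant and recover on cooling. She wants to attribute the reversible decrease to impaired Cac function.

Interference with a release gene becomes hard to interpret when it continues for days, as with transgenic RNAi. Functional partners may then lose mRNA and protein, and they must be measured before the phenotype is assigned to the target. Here, the comparison spans three minutes within one fiber. That is too brief for altered expression to deplete partners appreciably, and any lifelong difference in the mutant is already present in its baseline. The ordinary paired analysis is appropriate.

1. Average the evoked amplitudes before warming, during warming and after cooling, keeping the stimulation rate and external calcium constant.
2. Divide the warm average by the baseline average for each fiber.
3. Treat wild-type preparations identically, because temperature also affects normal synapses.
4. Compare the ratios between genotypes, using larvae as replicates, and report the difference with its confidence interval.
5. Use recovery on cooling to exclude deterioration of the preparation.

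A larger reversible decrease in the mutant supports the student's interpretation. She has no need to survey partner transcripts.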